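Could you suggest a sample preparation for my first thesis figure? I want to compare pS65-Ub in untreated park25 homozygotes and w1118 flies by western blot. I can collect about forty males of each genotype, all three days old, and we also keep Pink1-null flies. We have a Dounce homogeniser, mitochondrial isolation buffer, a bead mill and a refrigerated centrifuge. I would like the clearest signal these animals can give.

Put the intact flies straight into detergent buffer and blot the total lysate. Most of the mutant's pS65-Ub is on enlarged, damaged muscle mitochondria, and a crude isolation can hide most of the genotype difference. Those organelles probably end up in discarded fractions, although the route is unproven.

1. Make RIPA from 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS. Chill it and add protease and phosphatase inhibitors.
2. For each replicate, combine twelve males, 180 µL of buffer and 1.4 mm ceramic beads.
3. Mill for 10 seconds three times, chilling between runs, then rest the tubes on ice for 10 minutes.
4. Centrifuge for 5 minutes at 21,000 × g. Transfer 90 µL, centrifuge another 10 minutes and save 50 µL.
5. Run 30 µg in LDS buffer and divide each lane's signal by its total-protein stain.

Expect strong signal in park25 and almost none in w1118. Process Pink1 nulls alongside them, and disregard any bands that persist there.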